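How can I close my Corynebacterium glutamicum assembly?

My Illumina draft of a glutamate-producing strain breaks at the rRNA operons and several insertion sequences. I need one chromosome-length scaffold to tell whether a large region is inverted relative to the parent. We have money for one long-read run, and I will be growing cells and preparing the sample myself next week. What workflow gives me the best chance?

Most people would bead-beat a pellet, send off the DNA and concentrate on choosing an assembler. However, mechanical lysis can reduce this species' DNA to 2–8 kb, and few such pieces will cross an rRNA operon with unique sequence on either side. The usual gentle alternative, detergent lysis, can fail even with a long incubation.

Your best move is to lyse with detergents and Zymolyase together, which can give about 20 kb. Don't be put off by the absence of yeast β-1,3-glucan in Corynebacterium. Commercial Zymolyase includes protease as well as glucanase, and that may help breach the envelope.

Start by centrifuging 25 ml of saturated overnight LB culture (4,000 × g, 5 minutes). Resuspend in 2 ml of lysis mix consisting of NaCl at 250 mM, EDTA at 2 mM, DTT at 5 mM, SDS at 2% (w/v), Triton X-100 and Tween-80 at 2% (v/v) each, and RNase A at 1 mg/ml. Include 0.3 mg of Zymolyase 100T, or 30 units.

Warm it to 50°C for 30 minutes, a step aimed at the protease that you should not skip. Continue at 37°C for 3 hours, tipping the tube occasionally, by which time it should be syrupy. Clean up with phenol:chloroform:isoamyl alcohol followed by isopropanol precipitation. Mix only by inverting, and transfer with wide-bore tips.

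Before spending your run, get a fluorometric yield and confirm the size on a pulsed-field or low-percentage gel. Material smeared beneath 10 kb is probably sheared or degraded. A runny lysate with scant DNA probably never lysed properly.

This has not been validated across strains, and the mechanism is a hypothesis, so pilot it with and without the enzyme. Then sequence, assemble and look for reads crossing both ends of the suspected inversion. Check their lengths, since reads can be far shorter than the extracted fragments.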